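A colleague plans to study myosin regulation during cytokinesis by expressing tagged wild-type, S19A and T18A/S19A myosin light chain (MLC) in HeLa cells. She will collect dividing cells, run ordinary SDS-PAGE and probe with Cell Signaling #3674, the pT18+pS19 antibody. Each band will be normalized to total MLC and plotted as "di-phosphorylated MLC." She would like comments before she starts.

The axis label is the weak point. On blots of thrombin-stimulated porcine endothelial cells, #3674 binds S19A that carries a phosphate only at T18. Dividing HeLa cells may give the same result, and an ordinary gel would hide it because singly and doubly phosphorylated MLC migrate together.

She should add a vector control to locate endogenous MLC, then run all four lysates on both ordinary and Phos-tag gels. A starting recipe is 10% polyacrylamide with 30 μM Phos-tag and 60 μM MnCl2. Before transfer, the gel needs 30 minutes in transfer buffer with 2 mM EDTA and 15 minutes without. She should probe parallel blots with #3674 and a total-MLC antibody, reading the tagged bands upward as zero, one and two phosphates.

If S19A reacts at the one-phosphate position and the double mutant does not, that signal is pT18 alone. If S19A is phosphorylated on the total-MLC blot yet unreactive, the antibody passes under her conditions. If S19A is unphosphorylated, specificity remains untested. She should label the plot only after this run.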